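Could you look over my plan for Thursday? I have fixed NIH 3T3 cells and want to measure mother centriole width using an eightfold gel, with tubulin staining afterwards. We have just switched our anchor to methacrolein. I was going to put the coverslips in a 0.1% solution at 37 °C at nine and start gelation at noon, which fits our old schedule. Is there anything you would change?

Cut the anchoring to 7–10 minutes, then remove the solution immediately and give three 5-minute PBS washes before casting. By noon, methacrolein would have restricted your centrioles enough to leave them about a third narrower than with brief treatment, even in a fully swollen gel. Dividing by eight would carry that error into your answer.

This timing has not been widely tested, so check about 20 end-on rings. Their mean diameter divided by an independent native value for your marker should match the gel factor. Otherwise, compare 3, 7, 10, and 20 minutes.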